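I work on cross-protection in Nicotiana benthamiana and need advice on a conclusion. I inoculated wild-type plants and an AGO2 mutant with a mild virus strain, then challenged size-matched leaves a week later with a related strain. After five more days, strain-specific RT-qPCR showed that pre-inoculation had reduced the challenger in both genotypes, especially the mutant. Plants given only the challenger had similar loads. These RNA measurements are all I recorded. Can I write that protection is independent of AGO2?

You cannot say that yet. A strain that is mild in normal plants may injure a silencing mutant, and dying tissue supports a challenger poorly. That could hide a complete loss of normal protection. Matching leaves at challenge misses later injury, and your challenger-only plants never carried the mild strain.

1. Give both genotypes the mild strain alone or a mock inoculation, and follow them through day twelve. This matters most.
2. Inspect the relevant leaves for necrosis and run a tissue viability assay. Calculate 100 × infected signal / mock signal within each genotype.
3. Report that beside protection, calculated as log10(challenge-only load / pre-inoculated load), and flag values near the detection limit.
4. Add an unrelated challenger. Suppression confined to injured leaves suggests a nonspecific effect.

If both genotypes stay comparably healthy, retained protection supports your claim. If the mutant suffers more, report probable tissue damage and leave AGO2's role open. This caution rests on limited evidence from mosquito cultures, so the first two steps must establish whether it applies to your plants.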